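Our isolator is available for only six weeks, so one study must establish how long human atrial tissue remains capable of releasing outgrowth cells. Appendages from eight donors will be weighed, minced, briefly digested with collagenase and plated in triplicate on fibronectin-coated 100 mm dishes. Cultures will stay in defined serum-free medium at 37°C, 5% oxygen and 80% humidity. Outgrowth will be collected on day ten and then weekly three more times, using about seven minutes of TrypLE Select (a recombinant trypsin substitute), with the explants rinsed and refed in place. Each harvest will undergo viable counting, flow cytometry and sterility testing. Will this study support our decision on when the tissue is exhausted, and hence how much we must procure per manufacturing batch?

A falling yield will mean exhaustion only if the dish remains as hospitable at the fourth harvest as at the first. Outgrowth requires explants to stay attached and cells to crawl onto the surrounding surface, so anything that erodes that surface could imitate spent tissue.

TrypLE is gentle, but it is still a protease, and fibronectin is readily cleaved. Each harvest may remove some coating and loosen the explants. Serum would normally supply fresh fibronectin and vitronectin, along with protease inhibitors, whereas your defined medium may supply none. If each treatment spared, say, 80% of the useful surface, only half would remain for the final outgrowth period. Cells deposit their own matrix, but you keep harvesting those cells. This decline could recur across all eight donors, with viability, markers and sterility looking normal.

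Enzyme carryover is less troubling. Leaving 0.2 mL behind and rinsing with 10 mL, then refeeding similarly, dilutes it about 2,500-fold. The initial collagenase is diluted again at every feed. Humidity of 80% drives about four times the evaporation seen at 95%, but even a loss of 0.1 mL daily from a lidded 10 mL culture concentrates it only about 3% over three days, so routine feeding should cope.

Your last harvest falls on day 31. If yields are still strong then, you will have a minimum productive lifetime, which remains a safe basis for procurement.

I would not rely on the study unchanged to declare exhaustion, because it risks measuring the life of the coating and making you procure too much. That risk is plausible rather than certain, but you have no second run. From the first harvest onward, move the explants from one of each donor's three dishes onto fresh fibronectin after every collection, and compare yields per starting gram within donors, counting only attached explants as successfully transferred. Sustained output after transfer would implicate the surface, while matching declines despite good reattachment would support exhaustion.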